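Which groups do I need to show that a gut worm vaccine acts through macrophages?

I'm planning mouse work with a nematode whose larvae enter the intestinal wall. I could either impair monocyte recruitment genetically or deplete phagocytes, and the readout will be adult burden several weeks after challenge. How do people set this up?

Late worm counts come only from mice that survive larval invasion, so a standard four-group design can lose its baseline. After 200 H. polygyrus larvae, adjuvant-only C57BL/6 CCR2 knockouts suffer fatal intestinal bleeding on days 7–9. Those given secreted antigens in alum survive and clear luminal worms.

Check your own system with a two-week survival pilot, using humane endpoints and, for depletion, uninfected treated controls. If only unvaccinated deficient mice sicken, compare vaccinated deficient with vaccinated wild-type animals. Don't bank on that with clodronate, where vaccinated mice can die too. Always give survival with your counts.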